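When you make recombinant silk spheres by phosphate salting-out, the soluble protein's charge can point you to the wrong purification route for drug loading. Silk purified by propionic acid extraction and anion exchange is less negative in solution than silk purified by heat and guanidine, yet its spheres are about twice as negative. They are also porous, roughly half again as wide, and load about 1.7 times as much doxorubicin. Protein gels and mass spectra do not distinguish the stocks. For doxorubicin loading, the acid route is your best bet.

This is not a like-for-like test of acid or guanidine, because the routes also differ in lysis, DNase treatment, precipitation and chromatography, any of which could be responsible. The likely reason is that extra beta-sheet in the acid stock alters packing, giving more negative spheres that attract cationic drug. However, the acid route skips DNase, and leftover nucleic acid would also add negative charge and bind doxorubicin.

If you choose acid stock for its loading, check it for nucleic acid by A260/A280 or a dye. If you find contamination, try nuclease first, remove the fragments, and see whether the loading advantage survives.

Form spheres by mixing one volume of silk with ten of 2 M potassium phosphate at pH 8, using 10 mg/ml silk for loading work. After 2 hours at room temperature, dialyze overnight against water for loading, or 10 mM NaCl for measuring zeta potential. Incubate 1 mg of spheres overnight in 1 ml of 25 µg/ml aqueous drug. Loading equals (initial concentration − supernatant concentration) × volume / sphere mass. Expect net-neutral rhodamine B to load similarly by either route, which argues against surface area alone but does not exclude nucleic acid.

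For smaller, smooth spheres, precipitate the acid stock with 20% ammonium sulfate, redissolve it in 6 M guanidine thiocyanate, and dialyze against 10 mM Tris at pH 7.5. Assemble at 2.5 mg/ml silk. Remeasure charge and loading afterward, since the advantage may not survive.

The charge gap holds for one batch of MS2(9x) silk from E. coli across silk concentrations, phosphate concentrations and assembly pH values. The loading gain applies to doxorubicin in water with one sphere recipe, so check before relying on it for other batches, silks or drugs, and measure release separately. Charge remains a reasonable first guide when measured on spheres of the same silk, but it may not rank different silks, since positively charged spheres can also load doxorubicin well.

By default, start with acid-purified silk for doxorubicin, confirm that it is free of nucleic acid, and judge loading by uptake into the finished spheres.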